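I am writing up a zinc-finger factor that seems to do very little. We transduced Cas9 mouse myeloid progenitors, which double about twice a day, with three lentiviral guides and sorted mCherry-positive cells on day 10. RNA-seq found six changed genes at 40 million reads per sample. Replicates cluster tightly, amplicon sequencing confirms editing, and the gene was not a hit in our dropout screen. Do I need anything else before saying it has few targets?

Your reads come from whichever cells populated the flask after roughly twenty doublings, including those with intact or functional in-frame alleles. Such cells may have overtaken the nulls, or the nulls may have adjusted. Hundreds of genes could have responded on days 3–5 and returned to baseline around day 7. None of your quality checks, nor the screen, excludes this.

For now, write: "Few genes differed on day 10; an earlier response may have been missed."

Then transduce again and sort on days 3, 4, 5 and 10, prioritising day 4. Reports of fading are inconsistent, so this comparison is your test. Collect eight replicates of a few hundred cells, keeping all three guides, with same-day non-targeting and safe-locus cutting controls. Use FDR below 0.1 and absolute log2 fold change above 0.2, and require agreement between guides and adjacent days.

Measure frameshifts and protein throughout. A signature that declines along with frameshifts points to selection. One that fades while protein stays absent points to compensation. If early samples are also quiet despite protein loss, your claim becomes much stronger.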